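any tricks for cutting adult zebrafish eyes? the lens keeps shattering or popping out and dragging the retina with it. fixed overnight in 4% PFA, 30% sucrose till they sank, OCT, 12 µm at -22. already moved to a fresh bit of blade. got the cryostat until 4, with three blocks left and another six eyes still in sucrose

The lens is much harder than the retina, so remove it if you don't need it.

1. For the six in sucrose, slit the cornea and gently lift the lens out. Leave them in OCT for 20 to 30 minutes to fill the cavity, clear any bubbles, then freeze.

2. While they soak, warm the cryostat to about -18 and give one block 15 minutes to equilibrate. Cut slowly at 16 to 20 µm, rotated so the blade meets the retina you want before the lens.

3. If it still drags, trim until the lens is exposed, pick it out with a cold needle, fill with OCT and refreeze.

If you need the lens, try tape transfer. Should time run out, wrapped blocks keep at -80.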